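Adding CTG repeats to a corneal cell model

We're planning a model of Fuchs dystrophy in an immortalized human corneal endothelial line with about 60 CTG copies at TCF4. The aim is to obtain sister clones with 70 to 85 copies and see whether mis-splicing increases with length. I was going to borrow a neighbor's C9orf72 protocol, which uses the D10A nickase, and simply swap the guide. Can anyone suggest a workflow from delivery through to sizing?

Best answer: Swap the enzyme too, and start with wild-type Cas9. In mouse ES cells, an adjacent nick gives no detectable expansion of a 60-copy TCF4 tract, but one adjacent double-strand break does expand it. The same holds for a 400-copy FXN tract. Secondary structure might explain the contrast with C9orf72, although guide or strand choice could also be responsible.

Expect small steps. TCF4 gains in those cells stay below about 30 repeats, which fits your target, and contractions are at least as common as expansions. Whether human corneal cells behave alike is unsettled, and results also differ between labs, so the workflow includes a check of your own yield.

1. Choose one guide that cuts 14 bp upstream of the repeat, a position that works at TCF4 in mouse ES cells.
2. Precomplex 122 pmol of wild-type Cas9 with 230 pmol of guide RNA, and electroporate two million cells. Treat these mouse ES amounts as a starting point, and use pulse settings that suit your line.
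3. In parallel, prepare a mock sample and a D10A sample with the same guide. The mock tells you how much the tract drifts on its own.
4. Isolate clones. Mouse ES cells move from feeders to gelatin after two days and are picked at day ten, but you should use your line's usual substrate and cloning schedule.
5. Size about 96 clones per treatment by PCR across the repeat, alongside parental DNA. A missing product is not evidence of expansion.
6. Confirm each longer product by long-read sequencing.
7. Sequence both flanks. Cutting leaves small indels in most C9orf72 clones and may do so here, which matters for a splicing study.

Rare gains can escape one plate, so go to about 300 cut clones before rejecting the guide. Once you have confirmed gains above the mock background, scale up the wild-type treatment.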